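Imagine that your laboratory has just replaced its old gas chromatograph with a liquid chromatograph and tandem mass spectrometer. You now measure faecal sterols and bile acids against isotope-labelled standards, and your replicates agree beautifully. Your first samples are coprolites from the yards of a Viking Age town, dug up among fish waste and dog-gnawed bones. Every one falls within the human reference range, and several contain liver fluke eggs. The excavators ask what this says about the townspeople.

Those gnawed bones should catch your eye, because they put dogs in the yards. Your new instrument measures the lipids very precisely, but the step from lipids to producer is still an inference. A coprolite can look human chemically and yet be loaded with dog DNA. We don't know how often, or exactly why. Those eggs could have come from a dog that stole some liver.

So you check the host DNA in every specimen you mean to interpret, however unremarkable it looks. Take a quarter of a gram from inside, and sequence two to four million shotgun reads. Drop duplicates and anything under 24 bases, then classify against a wide database. Write down dog reads, human reads, and dog over dog plus human. With no validated cutoff, you need blanks, yard soil and securely identified coprolites beside them. Make sure the fragments are short and show C-to-T damage at the ends, and ask whether people ate dogs.

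If dog dominates, you report the disagreement, say "possibly canine" and withhold that specimen from claims about townspeople. Its eggs still tell you that the fluke was present locally.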